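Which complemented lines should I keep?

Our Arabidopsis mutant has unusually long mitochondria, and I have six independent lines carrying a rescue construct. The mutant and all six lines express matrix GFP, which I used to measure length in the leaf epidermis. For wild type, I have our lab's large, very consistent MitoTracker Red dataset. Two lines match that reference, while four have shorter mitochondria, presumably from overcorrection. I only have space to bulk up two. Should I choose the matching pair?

Keep all six until you have replaced the wild-type reference. Arabidopsis mitochondria can appear longer with MitoTracker Red than with a genetically encoded marker. If your target is inflated, the matching pair could be only partly rescued, and the supposedly overcorrected lines could be normal. A large, consistent dataset cannot expose an error shared by all its samples.

1. Obtain wild-type plants carrying the same GFP insertion, by crossing if necessary. These plants, left unstained, are the reference that decides your choice.

2. Grow them alongside the mutant and the six lines. Image the same cell layer after the same light exposure, because a few hours of high light can lengthen epidermal mitochondria.

3. Use one segmentation procedure throughout. Take a median length per seedling and average those values for each line.

4. Calculate percentage rescue as 100 × (mutant − line) / (mutant − wild type). Resample seedlings for confidence intervals, and favor lines whose intervals lie within a preselected margin around 100%.

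5. Confirm the finalists against wild type with an outer membrane marker, as matrix GFP could have effects of its own. Dye-free electron microscopy can help with odd shapes, although thin sections understate length.

The dye effect is not well characterized, so you cannot repair the archive by subtracting a standard amount. To learn whether it remains useful, stain half a batch of wild-type GFP seedlings and mock-stain the rest, keeping solvent, incubation, washing and mounting time equal. From the averaged seedling medians in the GFP channel, compute 100 × (stained / mock − 1) and its confidence interval. Also look for red outlines extending beyond green ones, which suggests a labeling or imaging artifact. Perfect overlap would still leave real elongation possible.

If you find bias, use less dye for less time and retest until the interval excludes any shift that would change which lines you keep.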